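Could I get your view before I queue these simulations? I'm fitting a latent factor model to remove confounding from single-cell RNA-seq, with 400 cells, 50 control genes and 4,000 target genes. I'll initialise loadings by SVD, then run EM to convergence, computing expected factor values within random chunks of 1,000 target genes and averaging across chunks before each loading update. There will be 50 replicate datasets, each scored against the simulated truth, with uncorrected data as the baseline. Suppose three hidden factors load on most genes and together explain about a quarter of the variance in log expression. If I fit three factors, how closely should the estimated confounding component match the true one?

The attainable accuracy depends on how much information supports each factor value and each loading. With noise variance set to one, confounding that explains a quarter of the total has variance one third, or about 0.11 per factor per gene if the factors are similarly strong.

Chunking could lose information because each estimate sees only a quarter of the genes. However, 1,000 genes supply a precision of roughly 110 per factor, against a prior precision of one. Each chunk therefore has an error variance near 0.9% of the factor variance. Averaging four chunks with independent noise reduces this to about 0.23%, essentially the same as using all genes together. Shrinkage towards zero does not average away, but it is only about 0.9% instead of 0.2%, and the loading update largely compensates. Random chunks also carry similar information, so equal weighting costs little. A serious loss would require chunks of a few dozen genes or factors confined to very few genes.

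The scarcer resource is cells, since each gene's three loadings rest on only 400 observations. This contributes an error variance of roughly 3/400, or 0.0075, per matrix entry, compared with 3/4,000, or 0.00075, from the factor values. Their sum is about 2.5% of the confounding variance. The 50 controls alone would give much noisier factors, but the targets also inform this fit. Any simulated biological signal that is correlated with the factors, or rivals their strength, could be absorbed, although none is specified here.

The estimated component should therefore match the truth closely, with a correlation of roughly 0.99 and a root-mean-square error around 16% of its standard deviation. Correction should remove about 97 to 98% of the confounding variance present in the uncorrected baseline, with negligible cost from chunking. The simulations can be queued as planned, scoring the centred product of factors and loadings because individual factors are identifiable only up to rotation.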